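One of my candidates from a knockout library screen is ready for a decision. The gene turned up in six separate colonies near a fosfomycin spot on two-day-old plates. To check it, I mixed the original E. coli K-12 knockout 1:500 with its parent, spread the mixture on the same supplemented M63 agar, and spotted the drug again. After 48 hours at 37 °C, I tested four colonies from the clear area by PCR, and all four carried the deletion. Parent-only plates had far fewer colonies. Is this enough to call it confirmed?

It is. Recovering the mutant in three or four of four colonies is strong confirmation when it started as only about 0.2% of the cells. The six separate colonies in your original screen also comfortably exceed the minimum of two for calling a candidate.

Incubation time becomes a concern with sulfonamides such as sulfacetamide or sulfamethoxazole. Their resistant mutants can grow so slowly inside the zone that both the screen and the retest need about seven days, and stopping at two can wrongly reject a real hit. Fosfomycin belongs to a different class, and your mutant formed colonies within 48 hours on both occasions. You matched the retest to the screen, as you should, and a longer wait would add nothing to this decision.

Record the strain as confirmed, giving the medium, incubation time, starting ratio and parent-only counts. When you move on to mechanism, remember that a deletion can also disturb neighbouring genes. For now, you can take any remaining fosfomycin candidates through the same two-day test.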